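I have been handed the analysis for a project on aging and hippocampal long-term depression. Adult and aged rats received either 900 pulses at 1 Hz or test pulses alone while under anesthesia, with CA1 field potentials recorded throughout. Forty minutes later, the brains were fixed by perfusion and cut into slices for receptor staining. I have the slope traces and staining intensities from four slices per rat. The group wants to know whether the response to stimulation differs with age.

A hasty result would count four slices as four rats and overstate the precision. I will average the staining within each animal.

Do I also need to account for how long the slices rested? That matters when living slices receive the train. Their ability to express this depression builds for hours after cutting, more slowly if the animal was old, so equal rests can produce a temporary age deficit. For that design I would want trains at 5–7 hours and evidence that both ages had leveled off.

Here, though, the train and the recording took place in the intact animal, and the tissue was fixed before anyone cut it. Recovery from slicing cannot have influenced the depression. I need no waiting window and no term for hours since dissection.

I will proceed normally. For each rat, percentage depression is 100 × (1 − slope at 30–40 minutes / baseline slope). I will fit age, stimulation and their interaction, first for depression and then for mean staining. The interaction, with its confidence interval, answers the group's question.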